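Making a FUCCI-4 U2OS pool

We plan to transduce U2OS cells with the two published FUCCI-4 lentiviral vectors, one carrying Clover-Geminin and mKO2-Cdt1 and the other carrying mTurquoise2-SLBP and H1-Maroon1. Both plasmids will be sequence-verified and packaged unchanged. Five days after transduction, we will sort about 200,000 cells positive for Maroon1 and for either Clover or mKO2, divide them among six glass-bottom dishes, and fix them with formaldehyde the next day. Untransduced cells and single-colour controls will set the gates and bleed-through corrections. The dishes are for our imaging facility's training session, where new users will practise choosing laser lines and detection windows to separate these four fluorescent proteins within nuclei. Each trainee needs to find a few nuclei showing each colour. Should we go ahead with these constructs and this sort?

Splitting 200,000 cells six ways gives about 33,000 per dish. Even if only half survive sorting and attach overnight, each dish will hold over 15,000 nuclei, and your trainees need only a few of each colour.

Three of the reporters come and go with the cell cycle, so many nuclei will lack one or more colours. However, mKO2-Cdt1 marks G1, Clover-Geminin marks S through early mitosis, and mTurquoise2-SLBP persists through G1 and S. Each window covers a large part of the roughly day-long U2OS cycle. Even if sorting stress skewed the population until one colour appeared in just 5% of cells, you would have around 750 examples per dish.

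The gate also makes sense. Maroon1 reports one vector throughout the cycle, and accepting either Clover or mKO2 reports the other at nearly every stage. You will miss some dim cells just after division, which costs you nothing here. You aren't selecting directly for mTurquoise2, but it travels with Maroon1, so I would expect most sorted cells to show it at the appropriate stage. As for yield, a double-positive rate of 10% would mean running a few million cells, which is a routine sort.

Lentiviral recombination can delete or swap closely related fluorescent protein sequences, but the close relatives here, Clover and mTurquoise2, are on separate vectors. An occasional defective copy would hardly dent your supply of usable nuclei. Gradual silencing matters for a line kept over months, but you are fixing one day after selecting for expression. Formaldehyde may dim the proteins somewhat, though it generally preserves their fluorescence well enough for imaging.

There will be some spectral overlap, especially between mTurquoise2 and Clover. Handling that is the point of the session, and your single-colour controls provide the reference for it.

I'm confident this will give your trainees what they need, so go ahead with these constructs and this sort.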